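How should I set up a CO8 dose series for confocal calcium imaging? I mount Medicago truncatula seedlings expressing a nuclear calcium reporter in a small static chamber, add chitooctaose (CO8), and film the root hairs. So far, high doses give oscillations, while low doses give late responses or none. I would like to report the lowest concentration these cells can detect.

Best answer: Protect the CO8 while you film. Medicago root chitinases can destroy about half within 10 minutes, making cells seem less sensitive. Rinsing is unreliable because roots keep secreting enzymes.

Pretreat for 30 minutes with 1 mM acetazolamide, a chitinase inhibitor, then add CO8 with 1 mM acetazolamide still present. Expect oscillations to start sooner and at lower doses. Run every dose with and without inhibitor, matching solvent and pH, and include inhibitor alone. Report both thresholds, calling even the protected one apparent, since some degradation continues.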